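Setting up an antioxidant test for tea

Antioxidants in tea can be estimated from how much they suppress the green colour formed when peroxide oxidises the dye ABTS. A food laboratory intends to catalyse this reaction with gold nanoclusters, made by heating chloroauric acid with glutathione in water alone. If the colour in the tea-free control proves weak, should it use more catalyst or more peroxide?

The synthesis contains no base, so these clusters will form near pH 2. With the substrate TMB, gold-glutathione clusters grown at pH 10 are roughly 30 times faster. That gain cannot be assumed for ABTS, but adding more of either reagent might merely compensate for a needlessly slow catalyst.

First spend a day or two on three small batches: one unadjusted, and two taken to an intermediate pH and pH 10 with NaOH before heating. Compare initial ABTS rates at equal measured gold concentration in one acidic buffer. Change the recipe only if an adjusted batch wins severalfold.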